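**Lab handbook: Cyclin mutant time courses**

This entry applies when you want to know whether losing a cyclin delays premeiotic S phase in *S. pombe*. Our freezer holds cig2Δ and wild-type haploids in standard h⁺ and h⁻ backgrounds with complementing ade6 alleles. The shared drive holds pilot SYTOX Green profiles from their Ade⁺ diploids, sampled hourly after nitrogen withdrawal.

1. Set the Ade⁺ diploids aside. They include cells expressing a single mating type, which can resemble delayed replicators, and mating cells, which exaggerate higher DNA peaks.
2. Move cig2Δ into both mat1-P H1Δ17 and mat1-M H1Δ17 backgrounds. H1Δ17 stops switching, the likely but unproven cause.
3. Use parents with different mat1-linked markers, natMX and hphMX, so each allele is selectable.
4. Mate overnight, then select with both drugs to require both alleles. Build wild type identically.
5. Confirm that starved cells coexpress map3 and mam1 reporters, because colony color cannot exclude mixtures.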